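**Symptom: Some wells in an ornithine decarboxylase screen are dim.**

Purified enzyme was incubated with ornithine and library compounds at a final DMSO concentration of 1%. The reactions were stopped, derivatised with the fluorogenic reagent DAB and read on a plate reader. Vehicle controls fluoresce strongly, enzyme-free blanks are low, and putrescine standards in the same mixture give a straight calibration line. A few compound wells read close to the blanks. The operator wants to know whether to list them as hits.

**Action:** Score the dim wells against the vehicle controls as you normally would. Subtract the blank, convert each reading to putrescine with the calibration line, and divide by the control value to obtain the fraction of activity remaining. List compounds that pass your usual cutoff as provisional hits.

**Explanation:** Dim wells can be a solvent artefact when the assay relies on putrescine pushing DSMI out of cucurbit[6]uril. DMSO pushes that dye out too, so anything much above 0.005% begins to erode the response, and 1% would leave almost none, even with matched controls.

This plate was developed with DAB, which generates fluorescence by reacting with putrescine. There is no cucurbit[6]uril for the solvent to occupy, and the bright controls and linear standards show that detection works in this mixture. A weak signal here points to less product, and the DMSO can stay at 1%.

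**Follow-up:** Retest each hit over a range of concentrations. As in any fluorescence screen, add it to a known amount of product to exclude quenching or interference with derivatisation.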